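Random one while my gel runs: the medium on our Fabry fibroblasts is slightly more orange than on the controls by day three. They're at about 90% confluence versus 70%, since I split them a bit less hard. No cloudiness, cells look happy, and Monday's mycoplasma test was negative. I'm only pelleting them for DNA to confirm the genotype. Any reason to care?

No, that's just what you'd expect from the difference in density. More cells make more lactate, which lowers the pH a little and nudges phenol red toward orange. With clear medium, healthy cells and a negative mycoplasma test, there's nothing to chase, and it won't affect the genotype.

At 90% they're ready to harvest, so trypsinize, spin at about 300 × g for 5 minutes, wash once in PBS, and extract or freeze the drained pellet at −20 or −80 °C. A T25 will give you plenty of DNA for PCR and sequencing. If you're keeping the line going, reseed a little before you pellet the rest.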